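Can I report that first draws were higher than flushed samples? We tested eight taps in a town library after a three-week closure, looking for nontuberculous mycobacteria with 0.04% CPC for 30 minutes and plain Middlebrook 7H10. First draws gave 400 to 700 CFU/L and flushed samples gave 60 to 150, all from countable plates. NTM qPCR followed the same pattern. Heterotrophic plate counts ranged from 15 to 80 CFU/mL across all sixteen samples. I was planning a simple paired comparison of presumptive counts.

Your heterotrophic counts top out at 80 CFU/mL, first draws included, so yes, go ahead with that comparison.

The time to distrust CPC with antibiotic-free agar is when the water holds a heavy load of other bacteria, roughly thousands per milliliter. Enough of them then get through the treatment to outnumber the mycobacteria on the plate. A closure makes people think of this, but it is the bacterial load that does the damage, and your closure did not produce one. There is no validated cutoff, but at levels like yours most colonies are usually NTM, and correcting for identity changes little. It is unlikely to erase a severalfold difference.

Divide colonies by the liters of original water each plate represents. Take the log of the first-draw to flushed ratio for each tap, calculate the mean and its confidence interval across the eight taps, and back-transform. Keep the label "presumptive NTM" and do whatever routine confirmation your lab normally does. List qPCR as a separate measurement, and include the heterotrophic results, since they are what supports reading your plates in the ordinary way.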